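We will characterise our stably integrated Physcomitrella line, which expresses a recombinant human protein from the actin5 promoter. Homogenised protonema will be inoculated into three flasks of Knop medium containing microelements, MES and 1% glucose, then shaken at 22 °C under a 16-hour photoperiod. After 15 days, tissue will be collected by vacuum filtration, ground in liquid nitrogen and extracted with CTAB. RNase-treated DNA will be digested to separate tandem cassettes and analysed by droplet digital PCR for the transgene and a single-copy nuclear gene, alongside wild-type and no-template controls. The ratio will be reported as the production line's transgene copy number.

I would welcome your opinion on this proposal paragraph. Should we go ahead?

The question for me is whether anything could alter the ratio of transgene to reference between the moss genome and the droplets. Physcomitrella often integrates constructs as tandem arrays, and linked copies would share a droplet and be undercounted. The digestion step addresses exactly that, and choosing an enzyme that spares both amplicons is ordinary assay design.

Next I wonder about ploidy. Protonema is haploid, but chloronemal cells sit largely in G2, and older caulonemal cells can endoreduplicate. Glucose and 15 days of growth could shift that mixture. However, replicating the whole genome multiplies transgene and reference together, so the ratio still gives copies per haploid genome. The moss has many duplicated genes, but the reference is specified as single-copy, and plastid DNA contributes to neither count.

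Transformed moss can also maintain plasmid DNA outside its chromosomes under selection, which would inflate the result. That would concern me in a fresh transformant. This line is described as stably integrated, though, and the listed medium contains no selective agent to maintain episomes. Conversely, recombination could remove copies from an array, but I see little reason for such variants to overtake an established line in one short culture.

Polysaccharides and phenolics could inhibit the enzymes, yet CTAB extraction suits this tissue, and endpoint droplet counting tolerates modest inhibition. A very high copy number could saturate the transgene channel, but that would be obvious and handled by routine dilution. Finally, the native actin5 promoter would matter only if the assay targeted that sequence, and the wild-type control would expose any such signal. The paragraph claims only copy number, so it need not show that every copy is intact or expressed.

I would go ahead as written. I'm fairly confident that the risk of a misleading copy number is low, because the design already handles the complications most likely to affect this line.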